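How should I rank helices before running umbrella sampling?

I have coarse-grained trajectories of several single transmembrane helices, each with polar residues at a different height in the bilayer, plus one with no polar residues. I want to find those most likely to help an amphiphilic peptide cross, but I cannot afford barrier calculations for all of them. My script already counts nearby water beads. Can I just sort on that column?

Add a lipid tail column first. Hydration peaks for residues at intermediate depth, whereas central ones generally help more by reducing core tail density while remaining dry. Average the tail beads within 2.0 nm of the helix laterally and 0.5 nm above or below the midplane. Subtract each result from your nonpolar helix's value, and prioritize the biggest losses, judged against replica errors. Keep water for close calls, and never drop a central design for being dry. Other groups' results are mixed, so verify with barriers for your finalists and your wettest design.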